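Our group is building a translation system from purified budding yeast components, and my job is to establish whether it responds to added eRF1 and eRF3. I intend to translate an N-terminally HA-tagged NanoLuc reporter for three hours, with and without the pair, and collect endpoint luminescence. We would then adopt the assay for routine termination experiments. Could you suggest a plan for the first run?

The natural first move is to compare the two light readings and expect a large drop. In purified human reactions run for hours, however, omitting these factors only slightly reduces Renilla activity while moving some product into slower, RNase-resistant bands. Results differ between labs even there, so find out how your yeast mixture behaves by pairing luminescence with an anti-HA blot on the first day.

Prepare a complete reaction, one lacking both release factors, and one lacking eEF2 to show the baseline without synthesis. Divide each between the two measurements. Count the codons from the reporter's stop to the next in-frame stop and to the transcript end, multiply by 0.11 kDa, and select a gel that separates those products from NanoLuc. Run an RNase A-treated aliquot beside an untreated one at neutral pH to distinguish longer protein from peptidyl-tRNA.

If omission removes most of the light, adopt luminescence. If the light remains and bands shift, make the shift your routine assay. If neither changes, measure peptide release directly and test your yeast-derived components for release factors.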